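Where does a wrong assumption go? Align a photographed brain slab to MRI, and the two hemispheres may belong at different depths, probably because they slid during cutting. Restrict depth, and your assumption comes back as false sideways warping.

Or measure ammonia oxidation in a lake, assuming that your isotope label stays undiluted. Microbes add unlabelled ammonium regardless, and the assumption comes back as a low rate, however well your bottles agree. Either way, it lands in what you were estimating.

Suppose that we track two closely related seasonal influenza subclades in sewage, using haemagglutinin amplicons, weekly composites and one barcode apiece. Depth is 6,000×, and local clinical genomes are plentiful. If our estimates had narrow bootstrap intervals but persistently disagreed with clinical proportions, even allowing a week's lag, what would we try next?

Ask what we froze. We declared each subclade to be one sequence, just as we fixed depth or labelling, leaving only the proportions to move. Real genomes bearing the other subclade's mutations could push them either way, and we might wrongly conclude that clinics miss a subclade.

In influenza this is a hypothesis, but barcodes can misallocate between neighbours at any depth, unseen by bootstraps. So take the full mutation-annotated tree for that segment and season, select and fit haplotypes as WEPP does, and only afterwards add them up by subclade. Try both methods on simulated mixtures of real clinical sequences. If we're right, haplotypes should recover the known proportions better.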